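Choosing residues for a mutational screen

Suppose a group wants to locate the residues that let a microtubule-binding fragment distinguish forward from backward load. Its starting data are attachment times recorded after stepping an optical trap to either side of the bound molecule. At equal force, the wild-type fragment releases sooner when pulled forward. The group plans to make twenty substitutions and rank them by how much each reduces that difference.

Such a screen is useful only if the wild-type difference survives a change in how force is applied. A trap step can load a bond thousands of times faster than a slow ramp, and can yield an asymmetry that the ramp does not. The screen might therefore rank sensitivity to sudden loading, however many events were collected.

The wild type should be remeasured before any cloning. With the trap held still, the stage is swept in both directions so that stiffness times speed is 5–6 pN/s. Only attachments beginning at zero force are counted. The off-rate follows from k(F) = r(F)p(F)/S(F), in which r is the force slope over the 200 ms before rupture, p is the density of rupture forces, and S is the proportion reaching F. Each direction's curve, with bootstrap limits, is then plotted over its step counterpart. A complete, nucleotide-free dynein motor domain serves as an asymmetric control.

If the fragment's asymmetry persists, the screen can proceed. If it vanishes while the control's remains, it is protocol dependent. Evidence for this effect is limited to one dynein fragment, and varying the step's rise time helps test whether the loading spike is responsible.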